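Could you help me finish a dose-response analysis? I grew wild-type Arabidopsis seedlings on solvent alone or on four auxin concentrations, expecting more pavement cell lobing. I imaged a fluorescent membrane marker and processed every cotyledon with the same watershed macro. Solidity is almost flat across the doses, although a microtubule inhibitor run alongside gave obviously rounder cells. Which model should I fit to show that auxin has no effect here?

Hold off on fitting until you know which cells the macro kept. If it loses big, deeply lobed cells, a real increase could flatten out, whatever model you choose. Your inhibitor only tests the response toward simpler shapes. This bias has been little studied, and its size for your macro is unknown.

Start by viewing outlines over the images and tallying omissions and splits at each dose. Then build your own sample, which is the decisive check. Hide the dose labels, draw a diagonal on each field and trace all complete, in-focus cells touching it in ImageJ. Aim for 60 to 100 or more cells from 7 to 20 or more seedlings per dose, in each of two or three replicates.

Calculate area, solidity (area / convex hull area) and circularity (4π × area / perimeter²). Compare the methods' large-area and low-circularity tails. Diagonals oversample big cells, so also compare traced cells the macro found with those it lost.

Now fit both datasets, using seedlings as replicates. If losses depend on shape or the curves disagree, report the traced curve. Claim no effect only if its confidence interval rules out a meaningful change.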